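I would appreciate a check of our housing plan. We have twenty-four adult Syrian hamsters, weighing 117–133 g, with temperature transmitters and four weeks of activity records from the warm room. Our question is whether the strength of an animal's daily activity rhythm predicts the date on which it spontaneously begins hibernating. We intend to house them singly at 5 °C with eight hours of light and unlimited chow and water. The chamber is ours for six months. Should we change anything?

Go ahead with cold, short days and unlimited chow, as planned. Expect to wait around three months, with considerable variation among animals.

Generous feeding becomes a problem when someone needs torpid hamsters within weeks and does not care what triggers them. In that case, stepping food down after three weeks of acclimation brings onset forward by roughly two months. Your outcome, however, is the date of spontaneous onset. The wait is your measurement, and rationing would replace it with a response to hunger.

Leave nests and hoards in place, and keep diet, lighting and disturbance the same across cages. Log core temperature at least every 90 minutes. Define deep torpor in advance, and record first entry separately from sustained cycling with spontaneous rewarming. Watch each torpid animal's breathing for about five minutes daily, seek veterinary help immediately if you detect none, and agree on weight-loss and bout-length limits.

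Relate rhythm strength to days until first entry with a time-to-event model. Treat animals that have not entered by the end as censored, keeping them in the analysis.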